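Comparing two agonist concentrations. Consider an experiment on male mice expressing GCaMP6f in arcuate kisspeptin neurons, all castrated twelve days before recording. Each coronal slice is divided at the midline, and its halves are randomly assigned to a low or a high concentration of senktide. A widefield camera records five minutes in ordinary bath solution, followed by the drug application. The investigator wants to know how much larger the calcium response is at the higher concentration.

Illumination needs special attention when these neurons are compared between intact and gonadectomized animals. Gonadectomy can make them several times brighter at rest, so light chosen for intact tissue may drive the other group's responses beyond the camera's range. Here, however, each pair of halves comes from one animal, and every animal has the same gonadal status and interval since surgery. There is no hormonal difference between the treatments to shift their baselines. The ordinary procedure, with one acquisition setting throughout, is correct.

1. Use a spare slice to choose illumination, exposure and gain. Resting cells should be clearly visible, and the response to the high concentration should remain comfortably below the camera's maximum.
2. Keep those settings for every recording. Alternate which concentration is tested first, so that time since slicing does not favor either treatment.
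3. Correct any movement, outline the cell bodies, and extract the mean intensity of each in every frame. Subtract the background measured in a nearby region without labeled cells.
4. Define F0 for each cell as its mean fluorescence during event-free periods before the drug arrives. Convert the trace to ΔF/F0 = (F − F0)/F0.
5. Measure the peak in the same time window after drug arrival for both treatments. Make the routine checks for saturation, focus drift and bleaching, applying identical exclusion rules to all recordings.
6. Average the cells within each half, and then average the halves given the same concentration within each mouse. Subtract the low-concentration value from the high-concentration value for each animal, and report the mean paired difference with its confidence interval.

Because the two treatments draw on the same population of resting cells, their F0 values should differ only by chance. A larger ΔF/F0 at the higher concentration can therefore be read in the usual way, as a larger calcium response.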